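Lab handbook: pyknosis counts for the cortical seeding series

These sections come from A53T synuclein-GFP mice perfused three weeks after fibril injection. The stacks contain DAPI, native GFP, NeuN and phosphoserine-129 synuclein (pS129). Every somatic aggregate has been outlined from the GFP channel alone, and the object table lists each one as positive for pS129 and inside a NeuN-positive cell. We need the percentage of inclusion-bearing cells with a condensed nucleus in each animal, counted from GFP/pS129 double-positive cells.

In these mice, a few inclusions can lack pS129, often in dying cells, so demanding both signals can undercount death. Here, every GFP-defined inclusion carries pS129, and the usual count is right.

1. Count the double-positive cells, because that rule excludes nothing in this series.
2. Score their nuclei through the stack, so that a neighbor's pyknosis is not misassigned.
3. Divide pyknotic double-positive cells by all double-positive cells per mouse, since animals are the replicates. All hosts are neurons, so long-lived astrocytes cannot dilute this fraction.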